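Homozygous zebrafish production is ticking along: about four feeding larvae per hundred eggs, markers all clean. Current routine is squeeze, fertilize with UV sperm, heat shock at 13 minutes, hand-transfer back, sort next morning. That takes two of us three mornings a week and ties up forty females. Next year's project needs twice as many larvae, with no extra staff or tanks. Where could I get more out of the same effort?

I'd try moving the heat shock from 13 to 18 minutes after fertilization. Embryos tend to tolerate heat best in the brief gap between pronuclear fusion and the first mitosis, which falls about then. It still doubles the genome after meiosis, so the larvae remain fully homozygous. Healthier embryos don't guarantee twice the larvae per egg, so also test 22 minutes, the established later timing (HS2).

1. Split five or six clutches among 13, 16, 18, 20 and 22 minutes, since the window is narrow and can shift a little between labs. Hold eggs at 28 °C, time from water activation and give two minutes at 42 °C. Compare feeding larvae per hundred eggs and rerun your markers before switching.
2. Move eggs between baths in mesh-bottomed baskets, which sharpens the pulse and saves hand transfers. Staggering clutches about five minutes apart lets one person squeeze while the other shocks.
3. Sort at 35 to 45 and 50 to 60 minutes, keeping embryos that pause at either one or two cells, then resume dividing one cycle behind unshocked siblings. This enriches for doubled embryos and shortens the next morning's sort.
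4. Record yield by female and gradually replace poor producers. Where the project allows, breed from fertile gynogenotes, which have already been purged of recessive lethals.

If the gain falls short, try 24 minutes, where there is a weaker second window. I wouldn't switch to early pressure, because it leaves much of the genome heterozygous.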